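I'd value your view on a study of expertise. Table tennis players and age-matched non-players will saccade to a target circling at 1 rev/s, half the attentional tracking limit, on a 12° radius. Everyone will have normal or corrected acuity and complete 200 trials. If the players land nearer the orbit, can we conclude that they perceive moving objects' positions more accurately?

Age differences would be most people's objection, and your matching answers it.

However, you've checked the difficulty against attention while taking the score from a motor act. Once such an act is beyond its own accurate range, people may differ in how they execute it while seeing exactly the same thing.

Your target travels at 75°/s, where saccades typically cover only about 65% of the radius. The cause is unknown, though it appears to involve saccade programming. Players might simply undershoot less, and you would be crediting that to perception.

Because this shortfall arrives long before tracking breaks down, base your top speed on the gain (amplitude over radius) that you can accept. For 0.85, use about 20°/s, or 0.26 rev/s at 12°. Linear speed seems to be what counts, so 4° would permit about 0.8 rev/s. Pilot both groups with stationary targets and speeds around that ceiling, keeping short saccades. To claim better perception at 1 rev/s, use a position judgement made during fixation.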